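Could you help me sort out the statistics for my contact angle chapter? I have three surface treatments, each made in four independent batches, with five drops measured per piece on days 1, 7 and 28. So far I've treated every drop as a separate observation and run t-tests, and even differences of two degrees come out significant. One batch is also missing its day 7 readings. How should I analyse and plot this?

Average the five drops on each piece and treat batch as your replicate, giving n = 4 per treatment. Counting drops separately is pseudoreplication, which makes your p-values too small.

Fit a linear mixed model with treatment, categorical day and their interaction as fixed effects, and batch as random. In R's lmerTest, use lmer(angle ~ treatment * factor(day) + (1 | batch)). Give all twelve batches unique labels, unless each batch was split across treatments. Keep the incomplete batch without imputing, provided the gap was unrelated to its wetting.

Report Tukey-adjusted differences with 95% confidence intervals, remembering that two degrees is within typical measurement error.

Plot angle against day with one panel per treatment, showing each batch as connected points and overlaying the model means and intervals.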